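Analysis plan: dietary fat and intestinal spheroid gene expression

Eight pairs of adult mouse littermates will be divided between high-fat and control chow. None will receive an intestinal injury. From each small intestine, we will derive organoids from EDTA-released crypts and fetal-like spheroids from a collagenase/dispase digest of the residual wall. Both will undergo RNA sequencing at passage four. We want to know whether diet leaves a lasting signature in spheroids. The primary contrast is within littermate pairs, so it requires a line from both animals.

Derivation. Wall digests will attach to set gel before being covered. Direct embedding succeeds in roughly one animal in three, which would leave about one complete pair and could make technical failures resemble a diet effect.

Washed cells will be spread in 250 µL liquid EGF/Noggin/R-spondin (ENR) medium over 150–200 µL solidified Matrigel in 24-well plates. After one hour at 37°C in 5% CO2, we will remove the liquid and overlay 100–150 µL Matrigel. Once set, this will receive 500 µL ENR with 10 µM Y-27632, replaced by basal medium at 48 hours. Later passages will use ordinary domes.

Failures. We expect most or all mice to yield lines. Because that expectation rests on one laboratory's experience, a pilot will divide a few digests between both formats. Any failure will prompt a review of attachment before animals are added.

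Inclusion and analysis. Lines must grow without mesenchyme or added growth factors. Expression will be modeled on diet with littermate pair as a block. Differences from crypt organoids may reflect lineage and medium as well as cell state.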